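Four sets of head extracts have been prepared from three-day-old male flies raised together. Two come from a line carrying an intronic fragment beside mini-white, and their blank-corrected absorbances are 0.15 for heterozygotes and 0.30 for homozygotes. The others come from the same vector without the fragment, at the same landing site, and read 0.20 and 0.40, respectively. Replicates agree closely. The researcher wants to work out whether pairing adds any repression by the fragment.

Most people would double the heterozygote value and compare it with the homozygote value. To see when that works, let one copy give pigment h. Homozygosity multiplies this by the reporter's own factor g, and pairing-sensitive silencing divides it by s. Homozygote pigment is then H = gh/s, so s = gh/H.

Assuming a doubling hides silencing at sites where g greatly exceeds 2. Here, the fragment-free vector gives g = 0.40/0.20 = 2, so the ordinary comparison is right. Thus s = 2 × 0.15/0.30 = 1, and pairing adds no detectable repression at this site.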